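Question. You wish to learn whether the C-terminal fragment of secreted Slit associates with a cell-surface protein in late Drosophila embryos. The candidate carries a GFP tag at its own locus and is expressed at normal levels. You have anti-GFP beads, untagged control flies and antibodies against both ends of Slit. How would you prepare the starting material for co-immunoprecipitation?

Model answer. Spurious binding from overexpression is the usual concern, but the bait is present at its normal level.

The method does, however, require one particular piece of an extracellular protein to be in solution. Gentle lysis can release a precursor while leaving one of its products behind, and beads cannot capture what never reaches them. An input rich in full-length Slit might thus lack the C-terminal fragment. An empty pull-down would then be misread as no binding, and the input as no cleavage.

No buffer can be assumed to work, because laboratories obtain different results for reasons still unknown. The fragment can be distinct at about 80 kDa in 0.5% NP-40. It can also be seldom detectable in 1% Triton, but appear at about 40 kDa when dissociated cells receive collagenase.

I would make a trial NP-40 lysate and check both sizes, together with the 150 kDa N-terminal fragment, which indicates cleavage even without its partner. If the C-terminal piece were missing, I would look in a hot SDS extract of the pellet. I would also dissociate about 75 embryos in 500 µL of M3, blot the medium, and resuspend the washed cells in 20 µL of PBS. These would receive 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside a mock digest, to test for matrix retention. I would immunoprecipitate only from a native extract that visibly contains both bait and fragment, noting that digestion, if needed, might alter their binding.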